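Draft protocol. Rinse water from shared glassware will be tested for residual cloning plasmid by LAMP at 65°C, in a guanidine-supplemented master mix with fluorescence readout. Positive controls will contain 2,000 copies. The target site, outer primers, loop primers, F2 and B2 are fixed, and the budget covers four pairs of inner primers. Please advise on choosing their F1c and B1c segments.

Comments. These segments work by folding back onto the strand that carries them, yet design software scores them as separate molecules. A tethered partner probably holds better than that calculation says, so the usual length may include spare bases that encourage misfolding and pairing between primers.

Here the default would be 20-22 nt with a Tm near 65°C. Four candidates of that size could all be slow or give false signal, making clean glassware look contaminated. LAMP often runs faster or cleaner with both stems at about 12-17 nt, although the best length differs between sets.

1. Trim F1c and B1c together from their 5′ ends, calculating each stem's Tm separately from the rest of its primer.
2. Order pairs near 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C.
3. Run replicate positives and no-template controls for 90 minutes, and grade each pair by its worst control.
4. Take the fastest pair in the cleanest grade, and confirm it with about 20 negatives and a dilution series in rinse water.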